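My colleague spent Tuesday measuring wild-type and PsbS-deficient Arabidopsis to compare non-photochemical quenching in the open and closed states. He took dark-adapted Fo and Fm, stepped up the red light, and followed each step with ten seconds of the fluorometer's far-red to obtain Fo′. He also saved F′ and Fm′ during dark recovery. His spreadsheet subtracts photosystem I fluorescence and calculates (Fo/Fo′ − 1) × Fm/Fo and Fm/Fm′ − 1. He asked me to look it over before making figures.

The formulas are right, but they assume that Fo and Fo′ were excited equally. An onboard far-red source can lift the measuring intensity slightly, pushing Fo′ up and calculated open-state quenching down. The mutant is especially vulnerable, since its already small fluorescence decline could vanish altogether.

Before plotting, he should put an inert fluorescent sample in the leaf's position, restore Tuesday's settings, and determine g, the signal with far-red divided by the signal without it. A blank that does not fluoresce will expose any additive offset. If neither responds, his numbers stand. If g exceeds one, the raw far-red values must be divided by it ahead of the photosystem I subtraction.

He should also use his recovery data. Taking one leaf at a time, and only points where centres are almost fully and equally open, he can regress Fm/F′ − 1 on Fm/Fm′ − 1. That slope is a second estimate of NPQopen/NPQclosed. Since the open reading comes a moment before the closed one, relaxation cannot account for a slope below one. A spreadsheet ratio well under the slope would send me back to the calibration.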